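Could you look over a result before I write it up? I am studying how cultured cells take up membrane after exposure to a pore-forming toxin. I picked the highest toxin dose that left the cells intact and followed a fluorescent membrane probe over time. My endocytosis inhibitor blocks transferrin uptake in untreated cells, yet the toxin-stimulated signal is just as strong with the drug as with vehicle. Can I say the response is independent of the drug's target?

Not yet, because you checked the two agents separately. Together they may injure cells, and probe leakage or repair-associated uptake could replace the signal the drug removed. Evidence for this interaction is limited to chlorpromazine with pneumolysin in glia, so test whether it applies to you.

Run vehicle, inhibitor, toxin and both together at several toxin doses, going well below your current one. Most importantly, measure the fraction of propidium iodide-positive cells in every group during the uptake window.

Keep doses where toxin still stimulates uptake, fewer than about 5% of cells stain, and the drug adds no damage. If it sensitizes cells, reduce the toxin and compare at matched cytotoxicity. If no dose qualifies, switch drugs.

Calculate R(t) = [F(t)/F(0)] with toxin ÷ [F(t)/F(0)] without toxin, where F is fluorescence, using inhibitor alone as the combination's reference. Compare areas under the curves within each experiment.

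Claim independence only if several unrelated, validated perturbations fail across doses in intact cells. For now, write that the drug did not reduce uptake at the tested dose.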